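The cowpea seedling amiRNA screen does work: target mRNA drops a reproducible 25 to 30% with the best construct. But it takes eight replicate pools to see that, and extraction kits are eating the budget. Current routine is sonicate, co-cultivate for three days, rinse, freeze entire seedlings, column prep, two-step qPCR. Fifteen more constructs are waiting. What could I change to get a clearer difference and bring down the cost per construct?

Stop freezing entire seedlings. Untransformed cells are probably masking a much stronger knockdown. Add a fluorescent marker, ideally on the same T-DNA, and pool only the bright patches, treating a non-targeting amiRNA control identically. Scan whole seedlings first, since expression can concentrate in one organ, such as the cotyledons, regardless of where you wound. If it does in cowpea, simply harvest that organ. Try this with your best construct at days three and five, since three or four pools may then suffice.

Replace columns with CTAB and LiCl precipitation or TRIzol-type reagent, plus DNase. Run 10 µl qPCRs with primers spanning the cleavage site, and share controls across each batch.

If patches are too small to dissect, rank all fifteen in Nicotiana benthamiana against a target-luciferase fusion, with Renilla on the same T-DNA. That needs no RNA preps and mostly reports on transformed cells. Then confirm only the best two or three in cowpea.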